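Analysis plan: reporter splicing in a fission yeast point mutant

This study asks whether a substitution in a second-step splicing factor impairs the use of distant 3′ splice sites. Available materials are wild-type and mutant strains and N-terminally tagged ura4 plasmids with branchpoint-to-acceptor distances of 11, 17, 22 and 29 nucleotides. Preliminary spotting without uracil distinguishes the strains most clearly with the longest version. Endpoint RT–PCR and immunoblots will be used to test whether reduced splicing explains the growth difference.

Reporters will be selected separately for growth and molecular endpoints. Because colonies need less product than bands do, the longest version may be barely spliced in either strain and understate the defect.

A pilot will examine all four plasmids in both strains by RT–PCR, immunoblot, growth without uracil and 5-fluoroorotic acid sensitivity. The growth endpoint will use a weak reporter supporting only wild type. Molecular endpoints will use a reporter with wild-type product well above background and a clear mutant reduction, regardless of whether the mutant grows. We expect an intermediate spacing, but measured output will decide. Choices will be fixed before testing fresh transformants, and all constructs will be reported.

Junction-specific quantitative RT–PCR will be validated on intron-containing and intronless plasmids. Provided amplification is nearly perfect, abundance will be calculated as 2^(reference Ct − spliced Ct), using a reference transcript from the same plasmid.

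The 11-nucleotide construct will control for detection, and truncated tagged protein will indicate expression. If these controls succeed, absent product in both strains will be recorded as below detection and will prompt use of a stronger reporter.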